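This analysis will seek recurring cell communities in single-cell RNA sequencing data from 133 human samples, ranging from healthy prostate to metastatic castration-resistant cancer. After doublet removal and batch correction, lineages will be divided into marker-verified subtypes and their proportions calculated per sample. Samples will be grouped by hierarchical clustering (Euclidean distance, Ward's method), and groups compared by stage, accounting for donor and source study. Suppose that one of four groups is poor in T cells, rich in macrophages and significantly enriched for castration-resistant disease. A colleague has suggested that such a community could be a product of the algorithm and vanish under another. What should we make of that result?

Let's picture each sample as a point whose coordinates are its cell proportions. Ward's method will give us four groups even from a smooth gradient, so another algorithm could move the boundaries. But it never sees disease stage, and it cannot change the proportions. For the finding to vanish, the enrichment would have to rest on a few borderline samples, which is unlikely for a group distinguished by two major immune populations.

What else differs between castration-resistant samples and the rest? Dissociation and sorting alter cell recovery, and batch correction of expression doesn't repair proportions. However, we have accounted for study and donor, so a protocol bias would have to track stage within studies. Tissue site could do that, since a metastatic biopsy brings its host organ's immune cells. That would not cancel, so if any samples come from outside the prostate, we should check the direction without them before crediting castration resistance itself.

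We also know that proportions share a denominator, so more macrophages automatically means a smaller T-cell share. Their ratio escapes that effect, though it cannot tell us which population changed in absolute number.

We should therefore read this as a real association between castration-resistant samples and a relatively macrophage-rich, T-cell-poor composition. Another algorithm will probably reassign some samples while preserving that pattern, and modelling the macrophage-to-T-cell log ratio against stage would answer our colleague without any clustering. We needn't claim that exactly four discrete communities exist, or that these cells are physical neighbours.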